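Glance at yeast with disrupted sphingolipid synthesis, and you might decide that they have a special problem with α-synuclein. This membrane-binding protein collects in spots, while soluble fluorescent protein stays diffuse. But give the fluorescent protein a membrane anchor and it forms spots too. The cells mishandle membrane cargo generally.

Now take a test-tube reaction in which a carrier protein hands the small tag ubiquitin to a shortened form of the enzyme HUWE1. Omit the carrier and the product disappears. Yet a carrier unable to hold ubiquitin can also support the reaction, and nobody knows how. In both cases, the control removed more than the property being tested.

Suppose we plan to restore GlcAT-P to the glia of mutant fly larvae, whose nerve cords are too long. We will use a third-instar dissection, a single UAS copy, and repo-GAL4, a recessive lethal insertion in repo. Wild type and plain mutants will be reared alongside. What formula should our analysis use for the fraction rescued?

Ask what our baseline lacks besides the enzyme. The yeast control lacked a membrane load, the reaction lacked a protein's physical presence, and our plain mutants lack a driver that disrupts a gene for glial differentiation.

Those first two errors create effects. This one happens to run the other way, which you couldn't have deduced. On limited evidence, one copy of repo-GAL4 stretches the mutant cord by nearly half, possibly through lost repo dosage. The enzyme could take all that length back, and a formula built on plain mutants would return zero.

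So the formula needs a group that we haven't planned: mutants with the same driver chromosome and reporter, but no rescue construct. Call their mean D, the rescue mean R, and wild type W. Report D − R with its confidence interval, and calculate the fraction as (D − R)/(D − W). A partial value may include correction of the driver's own contribution. If you can dissect only three groups, drop the plain mutants and keep D.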